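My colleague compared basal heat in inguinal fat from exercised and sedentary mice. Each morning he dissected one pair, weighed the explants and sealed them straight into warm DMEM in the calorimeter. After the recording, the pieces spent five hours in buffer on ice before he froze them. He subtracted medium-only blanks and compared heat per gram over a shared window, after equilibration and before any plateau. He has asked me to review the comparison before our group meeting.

The comparison can stand. Hours on ice matter when they come before calorimetry, because chilling can depress an explant's basal heat and brief rewarming cannot be trusted to restore it. Tissue waiting to be loaded should therefore stay in DMEM at 37 °C. His explants were measured fresh and reached the ice only after the recording ended, so cooling could not have affected those traces. He should keep his blank-subtracted values per gram and present the group difference with its confidence interval, treating mice as the replicates and accounting for the daily pairing.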